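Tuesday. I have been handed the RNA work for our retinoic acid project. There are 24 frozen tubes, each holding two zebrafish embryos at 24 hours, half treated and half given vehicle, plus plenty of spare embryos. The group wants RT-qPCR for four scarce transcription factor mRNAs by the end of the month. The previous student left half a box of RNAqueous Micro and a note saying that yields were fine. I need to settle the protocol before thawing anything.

Good yield tells me nothing about genomic DNA, which could pass for expression of these scarce messages. I am tempted to trust the DNase in the box, but it can leave substantial residue, some of which withstands digesting twice. The gDNA Eliminator column in RNeasy Plus Micro should clear nearly everything from two embryos unaided. I will start there, though the evidence is too slim to skip my own check.

From the spares I need five preps with the column and five without. I will split each and give one half a heat-labile double-strand-specific DNase. Then 2 ng of each goes into qPCR with no reverse transcription, beside water controls.

Would one reference gene do? No, even primers that amplify genomic DNA can miss traces. I also need a multicopy repeat. I can estimate the surviving fraction per assay as 2^(Cq untreated − Cq treated).

A weak repeat with a silent gene lets me proceed. If the gene comes up, I add the digest and recheck. Larger pools would need a fresh pilot.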